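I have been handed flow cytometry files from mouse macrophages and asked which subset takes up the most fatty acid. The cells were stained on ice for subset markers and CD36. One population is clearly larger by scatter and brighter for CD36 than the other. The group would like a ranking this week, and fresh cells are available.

Ranking by size or cold CD36 could put these backwards. In naive peritoneum, small MHCII+CD206+ macrophages stain dimmer than F4/80-high residents yet take up more BODIPY C16. MHCII-high cells gain surface CD36 within 20 minutes at 37 °C, possibly from internal stores that cold staining misses. I will base my prediction on intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts, which all point the right way there. Other settings need testing, so I will give fresh cells 5 µM BODIPY C16 for 20 minutes at 37 °C and compare subsets within each mouse.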